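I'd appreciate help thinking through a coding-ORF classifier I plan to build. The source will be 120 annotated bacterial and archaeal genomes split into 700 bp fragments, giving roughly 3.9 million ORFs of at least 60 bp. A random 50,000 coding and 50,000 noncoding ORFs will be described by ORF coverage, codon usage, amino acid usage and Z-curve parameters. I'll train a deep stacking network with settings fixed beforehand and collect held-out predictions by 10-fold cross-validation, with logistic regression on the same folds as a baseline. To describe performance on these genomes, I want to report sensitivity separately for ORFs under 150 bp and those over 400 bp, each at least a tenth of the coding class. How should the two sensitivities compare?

Each preparation step does something to the ORFs beyond its intended job. Fragmentation cuts genes at arbitrary positions, so many short coding ORFs will be ends of ordinary genes. They retain normal coding composition but supply little of it: 20 to 50 codons, against more than 130 in the long group. Codon, amino acid and Z-curve frequencies will be roughly two to three times noisier, with many codons absent by chance.

The coverage feature also acts as a length measure. On a 700 bp fragment, the short group covers less than about 21% and the long group more than 57%. Noncoding frames usually meet a stop quickly, so negatives concentrate at short lengths. Balancing the classes overall does not balance them within each length range, and the classifier will learn to demand stronger evidence before calling a short ORF coding. Long antisense ORFs in GC-rich genomes complicate this, but are unlikely to reverse it.

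Random folds place sequences from the same genomes, and occasionally the same genes, in both training and testing. That could flatter performance on new organisms, but the stated aim concerns these genomes, and sampling only about 2.6% of the ORFs limits direct overlap. Annotation errors will also affect small genes disproportionately, but many short positives here come from well-annotated longer genes, so label noise is unlikely to drive the comparison.

Sensitivity should therefore be clearly lower below 150 bp than above 400 bp, with the long group probably near the ceiling, for both the network and logistic regression. At least 5,000 coding ORFs per group gives a binomial standard error of at most about 0.7 percentage points, ample to resolve the gap. The planned reporting is sound, and adding specificity for each group would show how much of the difference reflects stricter calling of short ORFs.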